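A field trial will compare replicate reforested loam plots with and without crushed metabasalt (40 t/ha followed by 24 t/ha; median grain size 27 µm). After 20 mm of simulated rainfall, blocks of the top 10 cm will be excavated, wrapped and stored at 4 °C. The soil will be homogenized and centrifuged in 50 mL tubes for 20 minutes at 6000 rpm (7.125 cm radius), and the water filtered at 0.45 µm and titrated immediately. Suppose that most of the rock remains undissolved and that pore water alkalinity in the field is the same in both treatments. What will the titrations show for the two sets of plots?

The titrations should show essentially the same alkalinity in amended and control plots, within the scatter between replicates.

The point to weigh is that only the amended samples contain crushed rock, so any reaction during handling could create a difference that was absent in the field. There is plenty of it: 64 t/ha is roughly 5–6% of the mass of the top 10 cm. To matter, however, it would have to release alkalinity much faster during processing than it did in the ground, or pass into the titration vessel.

Faster release is unlikely. These grains have already been sitting in moist soil without raising its pore water alkalinity. Silicates dissolve slowly, storage at 4 °C slows them further, and the soil's exchange sites continue to buffer what is released. Homogenizing mixes the soil but does little to grind grains that are already about 27 µm across. The spin gives about 2,900 g, which generates pressures of roughly a megapascal or less in the water, and lasts only 20 minutes. That is enough to drain pores, but too mild and brief to drive appreciable extra dissolution.

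Rock carried into the sample would consume acid and read as alkalinity, but centrifugation and the 0.45 µm filter remove practically all of it. Some carbon dioxide will escape from the extracted water and raise its pH, but this does not change total alkalinity unless a mineral precipitates, and immediate titration leaves little opportunity for that. The simulated rainfall dilutes both treatments alike.

The measurements will therefore reflect the field situation, with no detectable alkalinity gain from the metabasalt. The undissolved rock represents capacity for future weathering, which a titration of filtered pore water does not count.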